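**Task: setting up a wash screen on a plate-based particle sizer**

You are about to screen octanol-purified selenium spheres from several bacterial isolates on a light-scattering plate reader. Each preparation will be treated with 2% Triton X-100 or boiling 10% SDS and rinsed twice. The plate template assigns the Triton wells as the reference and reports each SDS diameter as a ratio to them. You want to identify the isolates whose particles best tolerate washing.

Those ratios could make a damaged preparation look tolerant. Triton removes less cap than boiling SDS but can produce more aggregation, with particles from Gram-positive and Gram-negative bacteria alike. An enlarged reference would hide growth in the SDS wells or make it look like shrinkage. SDS is no fixed reference either. Its effect is inconsistent across labs, for no identified reason, and one strain may show no significant change or grow stepwise with cap loss. Check every preparation as follows.

1. Divide it into untreated, water-only, Triton (27°C, 20 minutes) and SDS (100°C, 30 minutes) portions. Give the last three identical spins and two water rinses.
2. Make the untreated wells the reference, and read diameter and polydispersity in water.
3. Measure zeta potential, on another instrument if necessary. SDS usually weakens it even when diameter holds.
4. Confirm aggregates by electron microscopy. View several fields, as clusters and single particles can occur together.
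5. For composition, spin at 16,000 g for 20 minutes and resuspend in water. Allow 0.3–0.6 mg of particles per assay sample.
6. Measure carbohydrate on the particles with phenol-sulfuric acid at 490 nm. Match each sample's background by adding chemically made selenium nanoparticles to the sugar standards.
7. Spot particles on paper for protein. Rinse in methanol, stain with Coomassie, destain, and read the eluted dye at 595 nm against albumin.
8. Extract lipid in 2:1 chloroform:methanol and run the sulfo-phospho-vanillin assay at 540 nm against oleic acid. It misses saturated fatty acids, so totals read low.
9. Express each component per milligram of dry particles, and tabulate these apart from the sizing results.

Where water-only wells show growth, begin by revising pelleting and resuspension, then rerun them. Rank the isolates by how little each detergent worsens diameter, polydispersity and zeta potential beyond water alone, and list cap loss beside each rank.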